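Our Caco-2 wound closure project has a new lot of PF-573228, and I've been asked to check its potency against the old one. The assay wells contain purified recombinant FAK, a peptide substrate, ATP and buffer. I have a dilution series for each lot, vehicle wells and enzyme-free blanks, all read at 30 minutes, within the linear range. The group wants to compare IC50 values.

Do I need early and late ERK readings? Those matter in living cells. In Caco-2, this drug can boost phospho-ERK from one hour to a day while FAK phosphorylation and migration fall. Other cells show decreases or no change, so each culture needs checking.

These wells, however, hold purified FAK and its substrate, with no ERK or cellular network to respond. One reading in the linear range is enough. I'll subtract the blanks, divide by vehicle, fit both dose-response curves and compare the IC50 values with their confidence intervals.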